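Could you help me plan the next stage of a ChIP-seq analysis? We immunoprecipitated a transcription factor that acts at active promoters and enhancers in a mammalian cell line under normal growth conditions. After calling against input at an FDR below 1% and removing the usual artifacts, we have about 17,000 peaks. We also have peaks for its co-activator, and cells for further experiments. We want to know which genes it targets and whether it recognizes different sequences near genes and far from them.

A peak arises wherever immunoprecipitation recovers more fragments than input predicts, whether through binding or through nonspecific recovery and other biases. The FDR addresses sampling noise, so it cannot tell you how many peaks will validate. A quarter or more may lie in closed chromatin, where a factor like yours rarely binds. These are mostly distal and largely fail retesting, giving you false enhancers and false targets. Step 2 is therefore the one that matters most.

1. Obtain DNase-sensitive regions for your line or a close relative, such as primary cells of its lineage. ATAC-seq is a plausible alternative.

2. Reduce each peak to its most enriched 250 bp and keep it only if that window directly overlaps an accessible region. Save the others separately. Treat the co-activator identically.

3. Draw 1,000 size-matched random region sets from input read positions. Your original peaks should overlap the map far more often than these do.

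4. Count losses separately for promoter peaks, centered within 500 bp of a transcription start site, and distal peaks. Heavy losses may mean a weak antibody or an unsuitable map.

5. Randomly pick 10 to 15 regions each from kept peaks, dropped peaks, and open regions without peaks. Run qPCR on two independent ChIPs. Divide each input-normalized level by the mean of two negative control regions, and score twofold or more as bound. Only kept peaks should commonly pass.

6. Confirm that dropped peaks have markedly fewer motifs, active histone marks, and co-activator overlaps. If they resemble kept peaks or often validate, reconsider the map or the filter.

7. Assign targets from kept peaks, and search promoter and distal sites separately for motifs.

You will lose some real sites. Direct testing of dropped peaks is limited, and deep sequencing with reproducibility filtering may shrink the benefit, so do run step 5, although using the same antibody cannot exclude cross-reactivity. Skip this filter for pioneer factors, heterochromatin proteins, or treatments that remodel chromatin relative to the map.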